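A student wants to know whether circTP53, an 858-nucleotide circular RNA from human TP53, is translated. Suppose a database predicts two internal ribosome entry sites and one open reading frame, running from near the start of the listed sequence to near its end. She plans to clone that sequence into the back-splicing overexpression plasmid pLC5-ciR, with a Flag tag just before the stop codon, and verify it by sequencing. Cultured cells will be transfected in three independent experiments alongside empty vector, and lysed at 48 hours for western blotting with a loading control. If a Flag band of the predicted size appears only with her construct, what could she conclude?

The key detail is where the reading frame lies. It starts and stops within the listed sequence, so it does not cross the back-splice junction. The whole coding region, including Flag, is therefore present in the plasmid's linear transcript before any circle forms, and both RNAs would encode exactly the same protein.

Would there be enough linear RNA to matter? Back-splicing vectors use a strong promoter and circularise only part of their output, leaving capped linear products, including aberrantly spliced ones. Nuclear retention and upstream start codons may limit their translation, but cap-dependent initiation is generally far more efficient than internal initiation. Even a small exported fraction could supply the entire band. Predicted ribosome entry sites offer little reassurance, and empty vector cannot control for this because it lacks the tagged reading frame. Detecting an RNase R-resistant junction would show that circles exist without showing that they made the protein.

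She could therefore conclude only that her plasmid expresses the tagged reading frame. A band is quite likely even if the circle is never translated, and linear RNA is the explanation she must exclude first. The most useful addition is a matched construct with the back-splice sites mutated or a flanking repeat deleted, confirming that circles disappear while linear RNA remains. If the band persists at similar strength, it is no evidence for circle translation. She could also shift the cloning boundaries so that Flag is split across the junction and assembled by back-splicing, checking by northern blot for linear concatemers that can recreate it. Translation of purified, transfected circles would add support. A claim about endogenous circTP53 would further need an untagged product that disappears on junction-specific knockdown while linear TP53 RNA is unchanged, since p53 isoforms may share its peptides.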